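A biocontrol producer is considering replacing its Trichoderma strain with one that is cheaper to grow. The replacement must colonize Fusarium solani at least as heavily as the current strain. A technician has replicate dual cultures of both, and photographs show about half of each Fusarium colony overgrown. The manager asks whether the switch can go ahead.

Trichoderma can thicken, or advance beneath a colony along the agar, without covering more surface.

**1. Do the photographs justify switching?**

No. Matching coverage could conceal a weaker colonizer.

**2. What should the technician collect?**

The technician should harvest each entire Fusarium colony, including overlying Trichoderma and the layer touching the agar, then weigh it, homogenize it and extract a weighed portion.

**3. Which number should guide the decision?**

Use Trichoderma DNA copies per colony, scaled up from absolute qPCR with specific primers for a single-copy target. Compare log10 totals, treating plates as replicates.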